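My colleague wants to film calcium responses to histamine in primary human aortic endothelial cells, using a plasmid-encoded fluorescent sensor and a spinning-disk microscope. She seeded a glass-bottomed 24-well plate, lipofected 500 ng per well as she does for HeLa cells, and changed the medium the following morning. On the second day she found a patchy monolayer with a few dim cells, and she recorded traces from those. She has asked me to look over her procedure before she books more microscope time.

The main change I recommend is a day of treatment with the TBK1/IKKε inhibitor MRT67307. Her HeLa routine addresses only delivery, but primary endothelial cells also detect incoming DNA through cGAS–STING, and the interferon response downstream of those kinases likely holds back sensor production. That limit applies under a microscope just as it does on a blot. Her large DNA dose is no dependable remedy, and the overnight exposure to complexes may explain the gaps in the monolayer.

She should plate 20,000–23,000 cells/cm², roughly 40,000 per well, and transfect the next day at 80–90% confluence in her usual complete medium. The DNA should drop to 100 ng per well, or 2.5 µg per million cells. One tube gets the DNA, 0.2 µL P3000 and 50 µL Opti-MEM, and another gets 0.75 µL Lipofectamine 3000 and 50 µL Opti-MEM. Once combined, they stand for ten minutes. MRT67307 goes into the well at 5 µM final, directly ahead of the mixture.

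Four hours later, or at the first sign of stress, she should rinse and **refeed with medium containing another 5 µM MRT67307**. Without that second dose the benefit is lost. The drug will not protect cells from lingering complexes. At about 24 hours she should wash and return to drug-free medium, as longer treatment gains nothing, and she can film at about 48 hours.

She can hope for four to five times as much sensor protein overall. That estimate rests mainly on bulk blots, so she must count fluorescent cells and judge their health herself. A pilot on her donor should cover zero to 5 µM at both 100 and 200 ng, with a blot to confirm the gain, and she should adopt the lowest adequate doses. Empty-vector wells need matching DNA and inhibitor. She should also confirm normal sensor localization and the expected histamine response, and verify that innate signaling has recovered before asking any question about inflammation.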